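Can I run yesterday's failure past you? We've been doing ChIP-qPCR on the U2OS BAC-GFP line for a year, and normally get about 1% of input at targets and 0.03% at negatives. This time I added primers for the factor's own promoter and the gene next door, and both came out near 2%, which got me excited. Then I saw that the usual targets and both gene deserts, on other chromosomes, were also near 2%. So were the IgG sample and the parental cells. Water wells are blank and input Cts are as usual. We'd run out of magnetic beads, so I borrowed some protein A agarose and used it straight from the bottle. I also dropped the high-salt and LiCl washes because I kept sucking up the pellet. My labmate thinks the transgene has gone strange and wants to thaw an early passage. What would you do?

I'd leave the early passage frozen and repeat with your usual magnetic beads and full washes. Getting 2% everywhere, including IgG and parental cells, means nonspecific chromatin carryover, which the transgene can't explain. The missing washes and unblocked agarose probably both contributed, along with liquid left around the pellet.

If you have to use agarose again:

- Restore the low-salt, high-salt, LiCl and TE washes, using 1 ml for five minutes each. Spin at about 1,000 g for a minute and aspirate with a gel-loading tip, or use spin filters to protect the pellet.
- Rinse off the storage buffer and block with 1 mg/ml BSA and 0.2 mg/ml salmon sperm DNA for at least an hour. Omit the DNA if you might sequence.
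- Preclear the chromatin with separate beads for an hour, and move the IP to a fresh tube at the last wash.
- Check that your antibody binds protein A, as mouse IgG1 and goat antibodies need protein G.

Test leftover chromatin with GFP and IgG at one target and one desert. If negatives stay well above 0.03%, make fresh buffers and include a beads-only sample.

The two new loci remain untested, so include them once the background is down. Both may lie on the BAC, so normalise to that line's own input and compare against IgG.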